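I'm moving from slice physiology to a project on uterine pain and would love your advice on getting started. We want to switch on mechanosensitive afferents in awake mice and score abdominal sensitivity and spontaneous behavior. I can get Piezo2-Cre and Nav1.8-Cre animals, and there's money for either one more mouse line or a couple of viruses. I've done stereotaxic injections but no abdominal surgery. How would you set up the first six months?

I'd buy Cre-dependent hM3Dq and mCherry control AAVs and inject the uterine wall. Avoid crossing Piezo2-Cre to an hM3Dq line. It activates cells bodywide, including proprioceptors, and CNO can cause respiratory distress or death in females. Low or intrathecal doses aren't a safe workaround.

- In months one and two, get approvals, learn laparotomy from a veterinarian, and practice with CTB tracing.
- In months three and four, pilot AAV9 or AAVrg (2 to 5 µL per horn, around 10^13 vg/mL). Check thoracolumbar and lumbosacral DRGs after four to eight weeks, exclude vagal and upper thoracic spread, and confirm CNO responses by patching.
- In months five and six, score abdominal von Frey and videoed behavior blind after 1 to 3 mg/kg CNO, watching breathing, tracking estrous stage and giving mCherry controls CNO too.

Start with Piezo2-Cre for mechanosensitivity, since Nav1.8-Cre targets nociceptors broadly. Activating Piezo2 afferents may not sensitize females, though this is uncertain for the uterus, so pilot behavior early. If labeling is sparse, intrathecal AAV9 is the fallback, at the cost of uterine specificity. Use Nav1.8-Cre for that, since spread in Piezo2-Cre females could restore the breathing risk.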